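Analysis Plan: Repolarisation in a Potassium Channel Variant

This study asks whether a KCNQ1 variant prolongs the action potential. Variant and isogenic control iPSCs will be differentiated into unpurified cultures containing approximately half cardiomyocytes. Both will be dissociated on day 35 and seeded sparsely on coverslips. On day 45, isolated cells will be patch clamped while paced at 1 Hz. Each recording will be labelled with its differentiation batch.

The day 35 dissociation will be retained. Age at dissociation is a concern when unpurified cardiomyocytes must rebuild a conducting sheet, since cells lifted after about day 20 can reconnect poorly. Such experiments call for replating on days 12-18 and ageing on the final substrate. Here, each measurement comes from one isolated cell, so no endpoint depends on propagation between neighbours.

The primary outcome will be action potential duration at 90% repolarisation, averaged over ten consecutive steady-state beats per cell. Criteria for seal quality and recording stability will be fixed beforehand and applied blind to genotype.

We will fit a linear mixed model with genotype as a fixed effect and differentiation batch as a random effect, because cells from one batch are not independent replicates. We will report the genotype difference with its 95% confidence interval, together with the numbers of cells, batches and exclusions. Maximum diastolic potential and action potential amplitude will be secondary outcomes. A consistent prolongation will be interpreted as evidence that the variant delays repolarisation.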